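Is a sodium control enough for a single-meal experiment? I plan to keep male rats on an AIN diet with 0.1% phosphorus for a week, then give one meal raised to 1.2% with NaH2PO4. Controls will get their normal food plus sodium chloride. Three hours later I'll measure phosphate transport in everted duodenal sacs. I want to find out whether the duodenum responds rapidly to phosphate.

No. Your test meal will carry extra acid as well as phosphate, and sodium chloride supplies neither. A sudden switch from low-phosphate food to a dihydrogen salt diet can raise uptake, including in the duodenum, and your two groups couldn't tell you whether phosphate itself was responsible.

In jejunal vesicles, there is no such rise when all the foods are at pH 7.2. The duodenum may or may not behave that way, and different labs get different answers, so try it with your sacs:

1. Make a third meal with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram of your base.
2. Slurry each food in water in the same way. Confirm that the blend and the control agree in pH, aiming for 7.2.
3. Recalculate sodium and potassium across the meals, as the blend brings nearly 2% potassium.
4. Feed all three in parallel, with equal portions and the same delay before sampling.

If transport climbs after the matched meal too, call it a phosphate response. If it climbs only after your original meal, report an effect of the NaH2PO4 meal.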